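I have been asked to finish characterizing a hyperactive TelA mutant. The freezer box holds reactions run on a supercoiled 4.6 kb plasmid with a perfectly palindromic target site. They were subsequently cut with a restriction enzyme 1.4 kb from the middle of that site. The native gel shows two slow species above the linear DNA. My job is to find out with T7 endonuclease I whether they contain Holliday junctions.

Normally I would assume two opposing cuts and look for paired arms at 4.6, 6.4 and 2.8 kb, but that could make me reject a real junction. Junctions made by these mutants at perfect inverted repeats mostly come apart into single arms, as if cut on every strand. Even 3 units for 10 minutes at 30 °C can do it.

So I will look first at 3.2 and 1.4 kb. The smaller should be dimmer, because equal numbers of shorter molecules bind less stain. I will treat paired arms as minor bands.

I need to excise and digest each slow species separately, or leftover substrate will cover the 4.6 kb product. The upper one may be a multimer and give somewhat more paired arms.

What else could produce single arms? Ordinary telomere resolution could, so each species gets a lane without nuclease. Cleavage of the site itself could, so I will digest unreacted linear plasmid too.

Recloning with an asymmetric centre would not guarantee paired arms. This behaviour is known only from qualitative gels, with overdigestion still possible, so I will try diluted enzyme and a time course.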